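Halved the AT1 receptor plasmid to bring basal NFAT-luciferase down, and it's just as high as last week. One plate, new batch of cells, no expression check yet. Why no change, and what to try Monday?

My best bet is that most of your basal signal isn't coming from the receptor. Wild-type AT1 has little constitutive activity, so halving it may do nothing to a background set by the reporter and the cells. One plate with new cells can't establish that there was no change, though. These are the causes I'd consider, likeliest first:

- The background may come from the reporter or serum. If so, cells without receptor will read just as high. Cut the reporter DNA two- to fourfold and use 0.5% serum overnight.
- The new cells may transfect better or have grown denser, hiding a real drop. Compare doses on one plate and normalize to a cotransfected Renilla control.
- The receptor may still be in excess, especially if it's an active mutant. A little of a strongly active receptor may nearly saturate the pathway without agonist, so halving it would barely show. Basal will then exceed empty vector and fall with an inverse agonist, and you may need tenfold less plasmid or lower.

On Monday, transfect one batch of cells with your original receptor dose, a half, a tenth, a thirtieth and none, keeping reporter constant and topping up with empty vector. In triplicate, give each vehicle, 100 nM angiotensin II or 1 µM candesartan. Add the candesartan soon after transfection, since it can't remove luciferase already made, and give the angiotensin II for the last five to six hours, reading on Wednesday. If there's room, repeat the original dose and the no-receptor wells in low serum and with less reporter.

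Look first at the no-receptor wells, since they tell you whether receptor titration can help at all. Then choose the condition with the best fold response to angiotensin II. If the receptor is tagged, seed a parallel plate for surface ELISA.

If the background stays high, 1 µM cyclosporin A overnight will show whether it is calcineurin signaling or promoter leak. For the former, try an earlier passage at lower density. For the latter, use a destabilized luciferase reporter or switch to IP1.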